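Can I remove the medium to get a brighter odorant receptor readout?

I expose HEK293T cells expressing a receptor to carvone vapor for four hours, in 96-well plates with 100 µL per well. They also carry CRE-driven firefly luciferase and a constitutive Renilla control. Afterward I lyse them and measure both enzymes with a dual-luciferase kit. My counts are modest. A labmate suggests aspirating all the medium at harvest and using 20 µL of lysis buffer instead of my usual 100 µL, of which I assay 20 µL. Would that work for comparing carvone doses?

Yes, your labmate's suggestion is standard practice.

Low volume is a concern when cells have to remain alive and report cAMP under a thin film during vapor exposure. In that setting, removing medium weakens the response even though the odorant has less distance to travel. Your cells spend the whole exposure in 100 µL, and the liquid comes off only at harvest. By then the luciferase has been made, and the kit supplies its substrates. Using less lysis buffer simply concentrates the enzyme.

Here is how I would run it.

1. Expose the cells as you do now, including vehicle-only and empty-vector controls. Keep different doses in separate enclosures so that their vapors do not mix.
2. At four hours, aspirate the medium and rinse gently with PBS. HEK293T cells detach easily, so pipette against the wall. Remove the rinse completely.
3. Promptly add 20 µL of 1× passive lysis buffer to each well. Rock for 15 minutes at room temperature, making sure that the buffer covers the bottom.
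4. Assay the whole lysate in a white plate. Add the firefly reagent at the kit's recommended volume and read, then add the quenching and Renilla reagent and read again. Keep the timing consistent between wells.
5. Subtract the background from untransfected lysate in each channel, and divide firefly by Renilla for each well.
6. Compare these ratios with the vehicle controls and plot them against the applied carvone dose, using independent transfections as your replicates.

You currently measure a fifth of each well's lysate, so measuring all of it should give up to about five times the counts. Check that the brightest wells stay within the reader's linear range. Stimulated and control wells will both get brighter, so expect better precision near the detection limit with roughly the same fold induction.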